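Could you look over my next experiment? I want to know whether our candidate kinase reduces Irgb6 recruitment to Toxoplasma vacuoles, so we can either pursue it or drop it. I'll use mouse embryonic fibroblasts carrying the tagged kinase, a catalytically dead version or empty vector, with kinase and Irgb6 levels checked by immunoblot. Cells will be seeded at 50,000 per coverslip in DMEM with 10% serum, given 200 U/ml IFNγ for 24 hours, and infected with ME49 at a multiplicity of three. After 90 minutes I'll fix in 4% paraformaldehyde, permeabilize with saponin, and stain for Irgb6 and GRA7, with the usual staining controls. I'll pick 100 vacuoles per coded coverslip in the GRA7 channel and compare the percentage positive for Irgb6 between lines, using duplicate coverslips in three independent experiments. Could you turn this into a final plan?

The setting I would reconsider is the IFNγ dose. What happens if the cells make far more Irgb6 than the kinase can handle? Vacuoles might load almost normally, and even those with thinner coats would count as positive, so you could discard a real regulator.

Target excess is only a possible mechanism, and it doesn't predict a dose. It took experiments, and the data are still few, to suggest that inhibition may show only near the induction threshold, often a hundredfold or more below your dose. A short titration will locate that region in your cells.

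Prime empty-vector cells with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml, and choose the two lowest doses giving reliable but submaximal loading. Compare kinase, dead version and vector at those doses and at 200 U/ml, keeping the rest of your protocol. Report per-vacuole intensity at a fixed, unsaturated exposure beside the percentages. Pursue a consistent reduction against both controls at similar Irgb6 levels, and drop the kinase only if neither measure shifts anywhere.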